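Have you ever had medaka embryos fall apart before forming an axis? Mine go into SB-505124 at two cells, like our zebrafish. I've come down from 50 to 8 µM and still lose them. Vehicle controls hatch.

Collapse before an axis forms most likely means the two-cell start is too early. Unlike zebrafish, medaka tend to disintegrate if given SB-505124 before the blastula stage, for reasons that aren't known. Since a sixfold drop in dose hasn't helped and your vehicle controls hatch, I'd change the timing next.

Hold the cleaned eggs in plain medium until blastula (Iwamatsu stages 10 to 11, about six to eight hours at 28 °C), then add 7.5 µM with the chorions on and leave it in. Your 8 µM is close enough. Don't wait until gastrulation, when Nodal will already have acted. Stage under the microscope, since females don't all spawn together, and discard any eggs that are damaged or lagging.

The second possibility is that your strain needs less drug. You can test both in one run by splitting pooled eggs among 2, 4 and 8 µM, started at early blastula or at late blastula about two hours later. Use around ten per group, with matched DMSO controls and your current condition alongside. Survival at 8 µM added later points to timing, while survival only at lower doses points to concentration. If they all live but look normal, step up to 15 or 20 µM, keeping the blastula start.

Less likely is a stock that is too concentrated or otherwise toxic. Put a few zebrafish in the same working solution, and make fresh stock if they also disintegrate or respond unusually strongly.

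Check the embryos that evening and the next morning. If they still fall apart, confirm that none were dosed before blastula, then consider general toxicity. If you can't find a window between dead and normal, wash the drug out at mid-gastrula with three changes of medium, or titrate another inhibitor such as A-83-01, testing its starting stage too.

Give the survivors two to three days before scoring for missing somites, severe nervous system defects, fused eyes and a shortened axis. Cyclopia is frequent, and much easier to see once the retina has pigment.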